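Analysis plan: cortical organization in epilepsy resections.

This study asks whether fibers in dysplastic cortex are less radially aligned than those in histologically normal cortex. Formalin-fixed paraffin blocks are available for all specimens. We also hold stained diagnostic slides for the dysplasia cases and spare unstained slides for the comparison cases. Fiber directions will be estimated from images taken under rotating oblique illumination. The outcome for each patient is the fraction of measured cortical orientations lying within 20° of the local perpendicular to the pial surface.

**Material.** Both groups will be recut and measured by computational scattered light imaging while still in paraffin. Using the existing slides would be easier, but would confound diagnosis with preparation. Xylene pushes gray matter orientations into noise, and staining recovers only some. Noisy directions lower the radial fraction of well-aligned cortex, so processing alone could imitate dysplasia. Dewaxing everything would equalize preparation while sacrificing the signal we need.

**Procedure.**

1. We will cut adjacent sections at about 5 µm, float them onto glass, and dry them identically below the wax's melting point. No xylene, alcohol, stain or solvent-based mountant will be applied.
2. After cleaning the bare glass, we will set exposure on the waxed section to avoid saturation and keep it constant across angles.
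3. We will acquire 24 images at 15° intervals under approximately 45° illumination.
4. Each image will be divided by the blurred, normalized diffuser image for its angle.
5. Each pair of peaks about 180° apart in a pixel's profile will yield an in-plane orientation, (φ₁ + φ₂)/2 modulo 180°. Multiple pairs will be retained as crossings.
6. Before any dewaxing, a blinded reader will check cortex for clear peak pairs and patterns that recur in the adjacent section. Good white matter signal will not suffice.
7. Sections will then be stained and rescanned to locate cortical boundaries and verify that white matter orientations are unchanged.
8. We will calculate radial fractions from the paraffin scans alone and report the group difference with a confidence interval, treating patients as the units. Pixels without clear pairs will be counted separately as unmeasured, and will not be taken as evidence of fiber loss.

**Limitations.** The advantage of paraffin rests on sparse, largely qualitative evidence, which makes step 6 necessary. The outcome describes all oriented structures, so a difference cannot be assigned specifically to axons.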